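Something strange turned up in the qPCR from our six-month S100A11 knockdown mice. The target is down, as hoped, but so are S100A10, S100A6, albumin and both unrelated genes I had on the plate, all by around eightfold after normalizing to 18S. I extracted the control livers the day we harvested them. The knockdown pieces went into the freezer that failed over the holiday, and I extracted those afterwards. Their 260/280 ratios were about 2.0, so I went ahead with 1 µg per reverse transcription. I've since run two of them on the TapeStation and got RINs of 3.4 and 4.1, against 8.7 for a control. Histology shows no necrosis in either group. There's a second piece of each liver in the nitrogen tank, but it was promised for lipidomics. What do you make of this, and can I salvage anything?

This is almost certainly RNA degradation from the thaw. A short 18S amplicon survives degradation better than many mRNAs, so normalizing to it can make everything appear to fall together, and 260/280 only reports purity. Because all the knockdown samples thawed and none of the controls did, this run can't establish even the target knockdown. The study should be recoverable from the nitrogen pieces, though.

1. Ask for 10 to 20 mg of every liver, including the controls, so that storage is matched. That gives ample RNA, and lipidomics often needs only 20 to 50 mg. Chip or pulverize the pieces under liquid nitrogen so that neither share thaws, and keep a little for protein.

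2. Homogenize the frozen tissue straight into TRIzol or lysis buffer, with both groups in each batch. Treat with DNase and look for similar RINs, ideally above 7.

3. Reverse transcribe everything together and normalize to two or three mRNA references, such as Ppia, Hprt and Tbp, after checking their stability. If albumin and the unrelated genes recover while S100A11 stays down, you have your knockdown. If S100A10 or S100A6 also stays low, check for matches to your silencing sequence before calling it downstream biology. A persistent broad drop in intact RNA would make me check ALT for toxicity, but I don't expect that.

4. If no tissue can be spared, ask the lipidomics group to save the protein pellet from their extraction for an S100A11 Western. You could also use your histology blocks for immunostaining or RNAscope.

5. As a last resort, remake cDNA from the existing RNA with random hexamers, use amplicons of about 70 to 100 bp and normalize to mRNA references. Include control RNA deliberately degraded to a similar RIN to gauge the remaining bias, and treat the result as supporting evidence only.

Even if S100A10 mRNA comes back normal, sustained S100A11 knockdown in liver can partly deplete S100A10 protein. This may not hold in every model, so blot both with paralog-specific antibodies. If S100A10 is down, attribute lipid changes to the knockdown treatment rather than S100A11 alone. Whether S100A10 loss raises or lowers liver fat is unsettled, so you'd need an S100A10-only knockdown group in your model to tell.

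Don't offer the thawed tissue to lipidomics as a swap, because lipolysis and oxidation would give them the same problem.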